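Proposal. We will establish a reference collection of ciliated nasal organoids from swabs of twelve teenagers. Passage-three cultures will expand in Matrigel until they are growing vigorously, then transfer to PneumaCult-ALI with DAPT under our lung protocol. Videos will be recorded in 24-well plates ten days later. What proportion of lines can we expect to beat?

Review. You use vigour as the sign of readiness for a method developed elsewhere. Tissues can grow equally well yet differ in form, and the next stage may depend on form.

Unlike lung organoids, nasal ones can expand as solid balls and then show scant beating, probably because cilia need an internal cavity. You may get few usable lines and mistake the rest for poor donors. Findings vary among labs, so I would promise no percentage before testing.

Please open the lumens first, with four days in Advanced DMEM/F-12 containing only 1% each of HEPES, GlutaMAX and penicillin/streptomycin, changed midway. Confirm more and larger cavities, then start complete PneumaCult-ALI with 10 µM DAPT. Dense beating should follow in 6–10 days. For the first few donors, run directly switched domes alongside, and compare the fraction of all organoids that beat.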